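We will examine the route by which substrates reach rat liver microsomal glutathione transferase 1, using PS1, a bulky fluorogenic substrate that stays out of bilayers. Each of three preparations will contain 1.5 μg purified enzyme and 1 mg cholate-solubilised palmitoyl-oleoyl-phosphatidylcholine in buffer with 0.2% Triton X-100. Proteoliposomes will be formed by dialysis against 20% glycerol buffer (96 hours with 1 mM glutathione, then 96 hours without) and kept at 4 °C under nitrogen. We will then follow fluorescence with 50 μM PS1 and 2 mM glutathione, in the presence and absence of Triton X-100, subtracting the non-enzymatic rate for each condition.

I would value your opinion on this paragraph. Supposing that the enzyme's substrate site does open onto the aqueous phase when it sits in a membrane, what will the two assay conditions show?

A site that opens onto water can accept PS1 without the substrate entering the bilayer, so intact proteoliposomes should be active. Only outward-facing sites may be reachable, but random orientation would cost roughly half the rate and would not abolish it.

The main concern is that eight days of dialysis, four without glutathione, could inactivate the enzyme and mimic a lack of access. The loss would have to be nearly complete, which is unlikely with phospholipid, 20% glycerol and cold storage under nitrogen protecting the protein. The Triton assay also uses the same preparation, so dead enzyme would give no activity in either condition. Only reversible inactivity in the bilayer would escape that check, and phosphatidylcholine is a natural environment for this enzyme.

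Triton also dialyses slowly, so some may remain in the nominally detergent-free sample. To provide a micellar route for PS1, however, it would have to persist near its critical micelle concentration after both prolonged dialysis and dilution into the assay, which is unlikely.

On the stated supposition, PS1 should be converted clearly above background without Triton, and conversion should also occur with it. The rates need not match: solubilisation exposes inward-facing sites, while any uptake of PS1 into micelles lowers its aqueous concentration and could slow the reaction considerably. The diagnostic result is activity in intact proteoliposomes, whereas activity appearing only with detergent would point to access through the lipid phase.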